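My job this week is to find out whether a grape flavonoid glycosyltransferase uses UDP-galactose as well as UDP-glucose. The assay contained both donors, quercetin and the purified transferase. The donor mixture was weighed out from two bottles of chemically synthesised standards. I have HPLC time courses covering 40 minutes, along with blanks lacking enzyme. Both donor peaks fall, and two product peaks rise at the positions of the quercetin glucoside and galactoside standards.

When two epimers disappear together, I ask whether one could be feeding the other. That happens when a mixture is generated with an epimerase and some activity survives filtration, so that consuming one isomer drains both. These donors were weighed out from synthetic stocks. No epimerase was used, so there is none to carry over and no filtrate to test. The two distinct products are also what direct use of both donors should give. I can analyse this as an ordinary competition assay.

First, I will convert peak areas to concentrations using calibration curves for the two donors and the two glycosides.

Second, I will check the blanks at each time point. Sugar nucleotides can break down by themselves, and I should not credit that loss to the transferase.

Third, I will confirm the product assignments by co-injecting the standards.

Fourth, I will do the mass balance. The corrected loss of UDP-glucose should match the glucoside formed, and the corrected loss of UDP-galactose should match the galactoside. Together, the products should account for the quercetin consumed. If glycoside falls short while free UDP keeps rising, I will look at donor hydrolysis.

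Fifth, I will estimate the preference. The donors compete for one enzyme in one tube, so the ratio of their specificity constants is ln(fraction of UDP-galactose remaining) divided by ln(fraction of UDP-glucose remaining). I will use early points where both losses are measurable and the reverse reaction is negligible, and check that the ratio holds steady between them.

Provided the balances close, I will report that the enzyme accepts both donors, and give the preference together with the assay conditions. I see no need for an extra cleanup step.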